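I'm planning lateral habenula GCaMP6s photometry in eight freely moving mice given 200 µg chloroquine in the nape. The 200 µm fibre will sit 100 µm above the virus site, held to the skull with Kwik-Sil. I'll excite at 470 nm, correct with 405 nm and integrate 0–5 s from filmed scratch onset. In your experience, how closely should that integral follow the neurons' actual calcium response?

Photometry reports the light collected from a small volume just below the fibre tip, so a change in signal means a change in calcium only while the tip stays still relative to the cells. That makes me pause at the Kwik-Sil. It is a soft silicone elastomer, useful for sealing a craniotomy, but it bonds poorly to bone and flexes under load. If it alone holds the fibre, patch cord tugs will shift the tip, and the implant may come off altogether.

Now, when will that movement be worst? A mouse scratching its nape shakes its head and strikes close to the implant many times a second, starting exactly when your integration window opens. The artefact would therefore be locked to the event, and averaging across bouts or eight mice would not reliably remove it.

Would the 405 nm channel rescue it? It handles modest intensity changes common to both wavelengths. But the lateral habenula is tiny, and a moving tip samples different cells and damages the tissue, neither of which a fitted reference can undo.

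So I would not expect that integral to follow the calcium response reliably, and the error could go either way. Fix the ferrule to dry, etched skull with adhesive dental cement such as Metabond, keeping Kwik-Sil only as a seal. With a rigid implant, the integral should be a reasonable relative measure of population calcium, smoothed by the slow decay of GCaMP6s.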